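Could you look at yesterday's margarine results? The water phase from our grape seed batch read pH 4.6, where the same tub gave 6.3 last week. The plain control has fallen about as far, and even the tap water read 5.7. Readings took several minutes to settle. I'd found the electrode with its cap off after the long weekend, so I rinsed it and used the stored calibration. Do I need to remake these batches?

No, keep the batches. The electrode almost certainly dried out while uncapped, which would explain the slow settling and the low readings in both samples and tap water. Rinsing won't rehydrate the glass, and the stored calibration no longer applies.

1. Wash off any fat with warm water and mild detergent, then rinse. Top up the electrolyte if it's refillable.
2. Soak it in storage solution or 3 M KCl, ideally overnight. Use pH 4 buffer if you have neither, but avoid deionised water.
3. Calibrate with fresh pH 7 and 4 buffers. Look for a slope of about 95 to 105%, an offset within 30 mV of zero, and readings that settle within a minute.
4. Remeasure the tap water and both water phases at room temperature, then check that pH 7 buffer still reads correctly.

If it stays sluggish or fails calibration, replace it. For an answer today, borrow another meter or use narrow-range strips, which can easily distinguish 4.6 from 6.3. Only if a sound measurement still shows the drop should you hold the batches and check for microbial souring.

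Mark yesterday's readings as invalid, along with anything else measured since the weekend, and keep a little storage solution in the cap.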